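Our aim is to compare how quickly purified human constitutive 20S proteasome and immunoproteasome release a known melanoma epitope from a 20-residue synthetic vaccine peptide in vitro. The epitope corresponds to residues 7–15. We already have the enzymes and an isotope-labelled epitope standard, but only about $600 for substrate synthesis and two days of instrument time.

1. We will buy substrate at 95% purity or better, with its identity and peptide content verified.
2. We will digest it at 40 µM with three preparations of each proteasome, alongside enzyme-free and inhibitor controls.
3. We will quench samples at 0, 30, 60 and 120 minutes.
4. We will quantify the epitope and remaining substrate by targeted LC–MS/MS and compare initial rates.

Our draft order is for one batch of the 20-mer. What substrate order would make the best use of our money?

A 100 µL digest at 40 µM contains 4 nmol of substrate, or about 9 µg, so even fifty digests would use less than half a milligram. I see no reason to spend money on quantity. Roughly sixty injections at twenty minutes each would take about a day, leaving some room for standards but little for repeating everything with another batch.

Is there anything about this question that one batch could not answer? An independent synthesis would matter if we were claiming new or spliced products, because a faulty chain can be cut into something that looks like a novel sequence. Longer substrates would matter if the peptide were standing in for a whole protein, since its artificial ends could affect processing. Here, though, the 20-mer is itself the vaccine peptide, and the readout is one known, contiguous stretch of it, identified against a labelled standard.

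Chains with a deletion inside the epitope should give products of the wrong mass, and any free epitope in the stock will show at time zero. Other impurities should each be minor at this purity, and both proteasomes receive the same material, so they are unlikely to overturn a clear difference. The replication that matters is across enzyme preparations, which the plan already has.

I would keep the draft order and buy one batch of the 20-mer, about 2 mg at 95% purity or better, with identity and peptide content verified.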